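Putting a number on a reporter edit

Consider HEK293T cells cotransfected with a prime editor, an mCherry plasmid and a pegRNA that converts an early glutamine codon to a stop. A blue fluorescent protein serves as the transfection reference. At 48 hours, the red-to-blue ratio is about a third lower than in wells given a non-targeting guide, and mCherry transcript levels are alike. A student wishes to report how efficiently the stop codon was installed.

The edited fraction is probably less than a third. Nickase targeting can itself diminish reporter protein while sparing both sequence and mRNA level. A non-targeting guide never triggers this effect, and the blue reference cannot be trusted to cancel it.

Include matched wells containing the same pegRNA and Cas9 H840A without reverse transcriptase. Their fractional loss of normalized red signal, relative to non-targeting wells, measures the background. Then deep-sequence the mCherry target from the editor-treated cells. Report efficiency as the proportion of aligned reads bearing exactly the intended edit, and present fluorescence loss separately.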